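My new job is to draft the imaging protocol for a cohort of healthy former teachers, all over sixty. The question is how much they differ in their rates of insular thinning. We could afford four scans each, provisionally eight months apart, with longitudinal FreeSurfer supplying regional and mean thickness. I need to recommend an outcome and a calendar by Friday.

I'm tempted by mean thickness, since so many surface points go into it. But for change, it is only about as reliable as a middling region, or a touch better. I'd lose the insula and gain almost nothing.

The calendar is my real problem. It spans two years, where I should expect only about a quarter of the variance in slopes to be real. At six years, that becomes about seven tenths. Begging for a fifth scan would add a mere 0.02 or so.

I need the insula's own reliability, S/(S + E/T), assuming linear thinning and independent errors. I'll get S from comparable cohorts, as the variance of annual percentage slopes after adjusting for age, sex, cohort and scanner, using people scanned at least four times over more than four years. E will be half the variance of percentage differences between separate-day rescans. T is the sum of squared, mean-centered visit times, about 2.2 now and 20 with two-year gaps.

I'll recommend insular thickness, measured at years 0, 2, 4 and 6.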